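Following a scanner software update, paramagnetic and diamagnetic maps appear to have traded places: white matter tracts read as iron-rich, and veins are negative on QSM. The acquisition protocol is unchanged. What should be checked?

Check the phase sign convention first, because the update has almost certainly reversed it. Veins should be positive and myelinated tracts generally negative. Negating the phase inverts QSM while leaving R2* untouched, so a separation algorithm largely swaps its two components.

To confirm, compare raw phase from before and after the update, ideally in the same subject or phantom. The dipole pattern around a vein or air cavity should have opposite polarity, with similar magnitude images and R2*. If so, multiply the phase by minus one, or take the complex conjugate, at import and rerun the whole pipeline. Simply relabeling the two maps is unsafe, because the algorithm may treat the components differently.

If the scanner's phase looks unchanged, the reversal is probably happening during conversion or processing. Updates can change the export format, for example from classic to enhanced DICOM, so a converter may read it differently or skip a vendor-specific sign correction. Compare old and new headers, particularly rescale slope and intercept, and check that imported phase spans minus pi to pi. Also verify that echoes load in order with the correct times, since reversed order flips the fitted frequency. Magnitude should fade from the first echo to the last.

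Should negation restore the polarity but leave odd values or streaking, check the B0 direction derived from the header and whether coil combination or phase filtering defaults have changed. The fallback is an offline reconstruction from raw k-space. For an independent test, scan an agarose phantom containing dilute gadolinium and calcium carbonate inclusions, which should read positive and negative respectively.

Before pooling data, confirm that corrected values in a few regions, such as the globus pallidus and internal capsule, match earlier scans within your usual repeatability. Tie the correction to the software version in the header so that older data never get flipped, and reprocess everything acquired since the update. A pure sign reversal loses no information, so nothing should need rescanning.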